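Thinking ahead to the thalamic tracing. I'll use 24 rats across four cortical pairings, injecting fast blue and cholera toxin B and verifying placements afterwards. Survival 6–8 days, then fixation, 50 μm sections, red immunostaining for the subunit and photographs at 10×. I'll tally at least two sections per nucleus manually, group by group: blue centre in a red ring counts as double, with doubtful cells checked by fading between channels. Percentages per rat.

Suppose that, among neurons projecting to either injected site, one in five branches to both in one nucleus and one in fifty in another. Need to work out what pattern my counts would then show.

Both tracers travel back from terminals to the soma, and 6–8 days is ample for rat thalamus. Fast blue fills the cell body, while the subunit stains the cytoplasm around the nucleus, so a neuron taking up both shows a blue centre with a red rim. Neurons reaching only one site carry one colour.

Scoring is by eye, so would someone else get a different answer? They would probably call a few faint cells differently, shifting totals by perhaps a few percentage points. But the criterion is explicit, doubtful cells get checked in each channel, and the true gap is 18 points. Erasing it would mean missing nearly every double in one nucleus or inventing about nine per real one in the other. Borderline calls won't do that.

Expect roughly 20% doubles in the first nucleus and 2% in the second, calculated as doubles over all labelled cells, each counted once. Per 200 cells, that is about 40 versus four. Incomplete uptake may lower both, and the small figure will fluctuate, but the contrast should be clear across rats with good placements.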